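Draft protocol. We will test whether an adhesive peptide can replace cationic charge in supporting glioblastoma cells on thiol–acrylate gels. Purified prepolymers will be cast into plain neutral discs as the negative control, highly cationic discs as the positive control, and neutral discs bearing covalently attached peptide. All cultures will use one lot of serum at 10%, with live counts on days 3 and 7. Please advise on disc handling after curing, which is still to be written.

Comments. Variation in serum adhesion proteins is the familiar concern, but using a single lot takes care of it.

Less obvious is the assumption that the negative control will fail because of what it lacks. A newly synthesized material can also fail because of what it carries. Anything that overcomes that obstacle then seems to supply something the cells can't do without.

Plain neutral gels are sparsely colonized after a quick rinse, even when made from purified prepolymers, probably because of mobile residues. High charge disguises the problem, so your controls would look convincing. Yet after dialysis and disinfection, the two can carry similar numbers, at least for one glioblastoma line in serum. You might announce a replacement for charge when there was nothing to replace. Build the comparison into the protocol:

1. Divide all three formulations into rinse-only, ethanol-only and dialyzed groups, timing the casting for a common seeding day.
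2. Dialyze that last group against a large excess of water for several days, changing it daily.
3. Give the dialyzed and ethanol-only discs one hour in 70% ethanol.
4. Wash every disc three times in sterile PBS, equilibrate in medium for one hour at 37°C, and seed.
5. Compare density and spreading within each treatment. If dialyzed plain gels match cationic ones, drop the premise that charge is required, and judge the peptide by what it adds over that dialyzed baseline.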